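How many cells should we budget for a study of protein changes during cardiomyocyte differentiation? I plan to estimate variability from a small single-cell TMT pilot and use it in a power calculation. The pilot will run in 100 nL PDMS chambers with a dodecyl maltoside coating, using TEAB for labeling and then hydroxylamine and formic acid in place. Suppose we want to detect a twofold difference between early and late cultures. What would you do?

Change the pilot's quencher first, or your variance estimate may include avoidable sample loss. In PDMS, hydroxylamine plus formic acid leads to darkened channels and bubbles, which can displace digests and interrupt collection. The effect is known only qualitatively, in one chip design, so I can't offer a correction factor.

Prevent it by using Tris instead, while retaining your buffer and acid. After an hour of TMT labeling in 100 mM TEAB with 10% acetonitrile, dispense 20 nL of 200 mM Tris to use up residual label. Leave it for 60 minutes to accommodate mixing, which can be slow. Follow with enough 10% formic acid to give 5%, then heat at 40 °C for 55 minutes.

Include independent differentiations, and estimate variance within and between them from normalized log2 intensities. Use those components to simulate power for a difference of one log2 unit, accounting for multiple testing. Base your budget for cells and cultures on that Tris-quenched pilot.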